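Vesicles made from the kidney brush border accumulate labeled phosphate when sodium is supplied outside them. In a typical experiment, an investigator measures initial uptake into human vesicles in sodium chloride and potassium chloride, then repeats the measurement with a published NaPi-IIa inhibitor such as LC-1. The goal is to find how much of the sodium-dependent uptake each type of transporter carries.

Subtracting the potassium reading from the sodium reading leaves three unknown fluxes. Call them x for NaPi-IIa, y for NaPi-IIb plus NaPi-IIc, and z for carriers outside the SLC34 family. Three unknowns require three parallel treatments.

- Vehicle spares everything, so V = x + y + z.
- BAY-767 selectively blocks NaPi-IIa, so S = y + z.
- LC-1 actually blocks every SLC34 member, so P = z.

Solving gives x = V − S, y = S − P and z = P. Multiply each by 100/V to obtain percentages.

Without the middle equation, x cannot be separated from y. Calling their sum NaPi-IIa is nearly harmless in mice, where y approaches zero, but overshoots by around 20–40 percentage points in humans. Human evidence is sparse, so determine y in each preparation.

The algebra assumes saturation, which you should check by titrating up to the 100 µM solubility limit. Partial block by BAY-767 shifts some x into y, while partial block by LC-1 enlarges z. Nothing here distinguishes IIb from IIc or identifies the carriers behind z.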